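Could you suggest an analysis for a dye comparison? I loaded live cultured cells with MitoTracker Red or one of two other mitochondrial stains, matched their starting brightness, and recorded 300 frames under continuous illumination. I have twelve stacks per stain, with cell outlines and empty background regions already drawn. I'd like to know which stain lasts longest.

Your outlines alone could pick the wrong winner, because illuminated mitochondria can release dye that keeps glowing in the endoplasmic reticulum (ER). Mask mitochondria afresh in every frame by Otsu thresholding a smoothed copy, checking that ER is excluded. From unfiltered images, take background-subtracted mask means and divide by the first value. Plot these beside whole-cell curves, and rank by frames to 20% mitochondrial loss and final retention. Separately track leakage (cytoplasm-to-mitochondria intensity ratio) and swelling (mitochondrial width). This masking is not a validated standard, so confirm the order holds at nearby thresholds.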